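A diagnostic microbiologist might reasonably assume that a well-grown culture with a negative test strip is truly negative. But some Campylobacter fetus isolates make hydrogen sulfide so slowly that the strip, still pale at the standard three days, blackens by five. Read once, they are assigned to the non-producing type.

Protein chemists face something similar. A TANGO2-family protein may need hours with oxidised heme before its spectrum reveals binding, possibly because it favours the reduced form, so a prompt scan suggests that it cannot bind. Both tests close before a capable subject has had time to respond.

Exercise.

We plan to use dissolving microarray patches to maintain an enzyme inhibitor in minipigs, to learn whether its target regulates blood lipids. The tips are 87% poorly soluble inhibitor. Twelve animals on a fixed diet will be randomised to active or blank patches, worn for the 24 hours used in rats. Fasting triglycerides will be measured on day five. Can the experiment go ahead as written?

Solution. One step has been allotted only the time that suffices in a quicker system, which risks confusing lateness with inability. The dissolving tip is the counterpart of the darkening strip or growing peak, and removal is the reading. Here the error would travel downstream: barely dosed animals would show unchanged lipids, and we would dismiss the enzyme. Moreover, a strip can be read again, but tips discarded with a patch can never deliver their drug, so postponing the lipid test is no cure.

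Drug-rich, poorly soluble tips can require days in living minipig skin, even if they dissolve within hours in excised skin. A single day can deliver less than 1% of the load. First find the wear time in live minipigs, using the final patch and dressing for 24, 48 and, say, 96 hours. Choose the shortest tolerated period at which microscopy shows no tips, residual drug has flattened out and inhibitor remains in plasma after removal, in this case through day five.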